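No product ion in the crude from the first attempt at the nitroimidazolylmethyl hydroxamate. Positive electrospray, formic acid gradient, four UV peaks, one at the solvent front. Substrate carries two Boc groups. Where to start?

Start by searching the existing data for other ions, because doubly Boc-protected compounds often show little protonated parent. Extract M+23, M+18 and M+39, then losses of 56, 100, 112, 156 and 200 from the expected protonated mass. Fragments sharing one retention time suggest loss in the source, whereas separate peaks suggest real deprotection.

Next, inspect the four peaks at about 320 to 330 nm, where 2-nitroimidazoles absorb, and inject both starting materials. A new, later peak with that absorbance is your best candidate. The solvent front is probably polar reagents or solvent. Your product could also still be on the column, so add a five-minute hold at 95% acetonitrile and make sure the crude dissolves in your diluent.

If nothing fits, try negative mode, since the hydroxamate NH deprotonates readily, and lower the cone voltage and source temperature. Look also for unchanged substrate, the carboxylic acid and, if this was an alkylation, doubly alkylated material. Unchanged substrate calls for checking the reagent, newly formed acid for drier conditions, and dialkylation for less halide and base. If this was a coupling with O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, suspect that reagent, because it is unstable. Rather than repeat the coupling, make the Boc-protected hydroxamic acid and alkylate it with the chloromethyl nitroimidazole, using sodium hydride in DMF from −5 °C to room temperature (small scale and never heated, as it can run away).

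If it's still ambiguous, isolate the main new peak for proton NMR before repeating the reaction. The trigger's methylene and ring proton, integrated against the Boc signals, should tell you whether it's attached.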